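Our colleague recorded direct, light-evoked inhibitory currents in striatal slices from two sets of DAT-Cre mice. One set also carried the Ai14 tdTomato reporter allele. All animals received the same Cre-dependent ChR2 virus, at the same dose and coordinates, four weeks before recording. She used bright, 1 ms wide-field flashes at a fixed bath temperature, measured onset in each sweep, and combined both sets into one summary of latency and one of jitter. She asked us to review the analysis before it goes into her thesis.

Keep the combined summaries, subject to the ordinary quality checks below.

Latencies need separating when ChR2 itself reaches the axons by different routes. An allele such as Ai32 can give later currents than a virus, presumably because it produces less channel and axons reach threshold later. With strong flashes, that delay can be nearly constant, so the mean moves while jitter stays similarly low. Pooling would then blend two different mean latencies.

Here the reporter allele is Ai14, which supplies only a red fluorescent protein. Every mouse obtained its ChR2 from the same virus, with the same dose and expression time. There is no difference in delivery route to produce an offset, and she should expect both latency and jitter to overlap between the sets.

She can finish the analysis as usual:

1. Confirm from the records that light power, pulse length, temperature and receptor blockers were consistent throughout.
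2. Apply one onset criterion to all sweeps, measuring from the start of the flash to the start of the current. Count any failures separately.
3. Plot latency against sweep number for each cell, because slow drift would inflate its apparent variability. A shrinking amplitude alone does not invalidate the timing.
4. Calculate one mean latency and one standard deviation per cell from the single sweeps. The standard deviation is that cell's jitter.
5. Display the per-cell values with the animal and genotype marked, which will expose a poor injection or an unusual recording day.
6. Report pooled latency and pooled jitter with confidence intervals, state the numbers of cells and mice, and account for cells that came from the same animal.

Her methods section should name both genotypes and state that ChR2 was delivered virally in all of them. She needs no latency correction and no separate reference connection for the Ai14 animals.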